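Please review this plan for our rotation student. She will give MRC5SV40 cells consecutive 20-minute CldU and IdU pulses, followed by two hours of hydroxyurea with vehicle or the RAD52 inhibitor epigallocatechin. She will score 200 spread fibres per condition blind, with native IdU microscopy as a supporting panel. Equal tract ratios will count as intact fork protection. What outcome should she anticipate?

She should anticipate similar ratios alongside increased nascent single-stranded DNA, so the scoring rule needs changing. These inhibited cells show MRE11-dependent shortening under an S1 nuclease protocol even though ordinary tracts look full length.

Have her process vehicle and inhibitor dishes three ways: spread directly, mock digested and S1 digested. The last two need 5–10 minutes in permeabilisation solution (10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂, 300 mM sucrose, 0.5% Triton X-100), a PBS wash and an S1 buffer wash (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). They then get 30 minutes at 37°C, without or with 20 U/mL S1. She should wash with buffer and then 0.1% BSA/PBS, scrape, pellet and spread.

An inhibitor effect unique to S1 reveals single-stranded DNA that her original slides would miss, whereas one that first appears in the mock implicates handling. Add 50 µM mirin to test MRE11 dependence, scoring rescue after S1 because mirin shortens conventional tracts here. Approve the plan with those additions.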